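A hasty reader sees a small gene-delivery dose and expects few lesions. Yet in newborn mice, a seemingly low dose of a gene that causes brain vessel malformations produces dozens. Ordinary doses are meant to reach many cells, whereas lesions need only rare events, and young vessels are possibly especially susceptible.

Similarly, software trained on eye and chick membrane photographs can trace one broad skin vessel as a mesh, inflating branch counts, possibly because its width and texture are unfamiliar. In both cases, expectations set on one class distort the judgement of another.

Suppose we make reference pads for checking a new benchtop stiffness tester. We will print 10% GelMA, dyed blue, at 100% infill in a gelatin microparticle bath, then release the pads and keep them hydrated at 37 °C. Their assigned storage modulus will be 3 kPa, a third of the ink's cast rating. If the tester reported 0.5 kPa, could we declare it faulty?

| Part | Mice | Tracing | Pads |
|---|---|---|---|
| Source | Widespread delivery | Training photographs | Cast gel |
| New case | Sparse lesions | Broad skin vessels | Bath print |
| Error | Dose too high | Too many branches | Assigned modulus too high |

The pads inherit too much of the casting's stiffness on paper, so a sound tester could be condemned.

The size of the gap has to be learned from GelMA itself. Bath prints can be more than sixteen times softer than castings despite full infill, probably through pores left by melted particles. Dividing the 9 kPa cast rating by 15–20 gives roughly 0.5 kPa, so the reading is plausible. That estimate is too crude to certify an instrument, however. Measure pads from three print batches on an established rheometer at matched temperature and frequency, and assign each batch its measured value.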